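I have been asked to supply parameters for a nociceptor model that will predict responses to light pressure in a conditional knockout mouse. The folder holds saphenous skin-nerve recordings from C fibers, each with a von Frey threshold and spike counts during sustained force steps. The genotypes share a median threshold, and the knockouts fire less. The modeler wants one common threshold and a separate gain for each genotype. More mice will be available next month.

If the model is firing = gain × (force − threshold), fixing the threshold forces every lost spike into the gain term. Predictions for light pressure will suffer most if that choice is wrong, so I need to know what the shared median establishes.

It establishes little. Adjacent filaments often differ 1.5- to 2.5-fold, and thresholds get rounded up. With filaments of 4 and 6.8 mN, fibers at 4.2 and 6.5 mN receive the same score. Hand application blurs things further. I need a continuous measurement from the new mice.

1. I will center a feedback-controlled probe on each fiber's most sensitive spot.
2. I will pilot a ramp from 0 to 100 mN over 10 seconds, adjusting the range and slowing it if spikes come almost immediately. Rate and tip then stay fixed for both genotypes.
3. Threshold will be the measured force at the first evoked spike, approximately ramp rate × (spike latency − conduction delay). Silent fibers count as above the maximum.
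4. Separate 10-second steps from 2 to 150 mN will supply the firing data.
5. I will calculate the threshold ratio and its confidence interval for each fiber class. The old filament values stay out, since contact area and loading rate differ.

Next I will check whether fewer knockout fibers answer the weakest steps, and replot firing against force minus each fiber's threshold. Converging curves would point to threshold, whereas a remaining slope difference would point to gain.

The evidence that ramps are more sensitive is indirect, so I will also apply filaments to these fibers and compare. The modeler gets a common threshold only if the interval excludes a shift large enough to alter the predictions. Until then, I will mark both parameters as provisional.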